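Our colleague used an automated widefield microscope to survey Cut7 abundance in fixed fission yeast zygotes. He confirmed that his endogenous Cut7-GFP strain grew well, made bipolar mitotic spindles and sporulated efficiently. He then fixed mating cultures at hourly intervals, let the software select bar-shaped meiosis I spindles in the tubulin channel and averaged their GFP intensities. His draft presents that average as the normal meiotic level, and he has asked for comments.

The software accepts only bar-shaped spindles, whereas weakened Cut7 produces monopolar or collapsed ones. The survey therefore discards the best evidence that the fusion is impaired. Partial loss of function should be expected in meiosis I despite healthy growth, mitosis and sporulation, and with Cut7-GFP it may be obvious in only a minority of zygotes.

He should inspect the rejected images, then add live imaging, since fixed cells cannot reliably distinguish collapse from early assembly. Tagged and untagged strains need filming in rich-medium mitosis, mating-medium mitosis and meiosis I, at one stack per minute for three to four hours. For assembly, metaphase and anaphase separately, he should compare duration, length, velocity and the frequency of monopolar or collapsed spindles. Finding no failures in n cells only limits their rate to about 3/n, so a 5% limit takes about 60 cells.

The pooled average should be replaced by background-subtracted GFP per unit tubulin from a phase that matches the control. If none matches, he needs another tag. Either way, the draft should acknowledge that fusion levels may differ from native ones.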